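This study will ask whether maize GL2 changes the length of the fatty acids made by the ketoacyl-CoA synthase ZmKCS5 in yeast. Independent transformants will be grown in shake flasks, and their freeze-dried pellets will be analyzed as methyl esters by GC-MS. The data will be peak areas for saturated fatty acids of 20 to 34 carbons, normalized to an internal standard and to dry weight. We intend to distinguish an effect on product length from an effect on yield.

Each peak will represent fatty acid accumulated over the life of a culture, through the combined work of the yeast elongase and the maize proteins. The profile therefore reflects the expression regime as well as the genes. In INVSc1, ZmKCS5 with GL2 gives roughly twice the very long chain fatty acids after 48 hours in galactose under GAL1, but ends at the host's limit of 28:0. After 72 hours in glucose under GPD, it yields 30:0. No statistical treatment of the former profile could recover the missing product, so this plan fixes the culture conditions along with the analysis.

1. Both genes will be expressed from GPD on high-copy plasmids, in selective glucose medium at 30°C for 72 hours. We will not shorten or mix these conditions, because the contributions of promoter, sugar and time have not been separated.

2. The primary host will be wild-type diploid INVSc1. Haploids lacking ELO3 are excluded because the pair does not extend chains in them.

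3. Every batch will contain the pair, ZmKCS5 alone, GL2 alone and empty vectors.

4. A control aliquot spiked with a trace of 30:0 will accompany each batch. If the spike is undetectable, we will correct the assay and repeat the measurements.

5. Yield will be calculated as the sum of the normalized amounts from 20 to 34 carbons, and expressed relative to each control.

6. Length will be scored independently as the longest product identified by retention time and mass spectrum. We expect 30:0, and will describe this as the reach in yeast, since maize itself reaches 34 carbons.

7. The four genotypes will then be grown in the same way in diploid BY4743, where we also expect 30:0.

We will conclude that GL2 helps ZmKCS5 extend chains if, in both hosts, the pair reproducibly contains a longer product that is absent from all three controls.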